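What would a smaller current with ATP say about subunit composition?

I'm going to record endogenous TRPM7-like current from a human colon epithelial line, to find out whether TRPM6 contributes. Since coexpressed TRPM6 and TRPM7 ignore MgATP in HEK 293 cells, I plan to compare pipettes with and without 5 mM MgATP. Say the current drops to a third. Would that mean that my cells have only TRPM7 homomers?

No. In mouse trophoblast stem cells, native TRPM6 only doubles the MgATP IC50, from 1.5 to about 3.2 mM. With 2.7 mM EDTA in the pipette, expect 5 mM to leave roughly 30% there, or 10% without TRPM6. The complete protection in HEK cells is unexplained and makes a poor test for native channels. Those percentages may not hold in human colon, so interleave 0 and 5 mM calculated MgATP in EDTA solution, and fit your own titration if you are far from 30%. Then test TRPM6's contribution by knocking it down and repeating the comparison.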